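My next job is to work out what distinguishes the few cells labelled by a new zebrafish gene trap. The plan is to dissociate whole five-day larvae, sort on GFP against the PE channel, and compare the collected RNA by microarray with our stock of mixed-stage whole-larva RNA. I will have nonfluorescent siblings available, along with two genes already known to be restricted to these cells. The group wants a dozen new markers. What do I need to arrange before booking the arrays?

I can't just take the top twelve genes. With sensory accessory cells from one reporter line, this design puts pancreatic enzymes first, despite GFP-versus-PE gating and a look at the cells under the microscope. Some real markers sit around ranks 100 to 150, and some established ones lower. Our trap could behave the same way.

Pancreatic cells might enter the gate through autofluorescence or faint reporter expression. Or younger animals might dilute the pancreatic RNA in the reference, making everyday carry-over look like enrichment.

So the pilot comes first. I'll put transgenic larvae and their negative siblings through an identical gate. Then I'll run qPCR for elastase 2 and one of our known genes on whatever each sort collects, on whole five-day larvae and on the stock RNA. The comparison I care about most is the sorted cells against the five-day larvae.

If elastase is enriched only over the stock, I'll replace the stock with five-day RNA. If it is also enriched over five-day larvae and the siblings give positive events, a tighter gate may help. If the siblings give none, removing the viscera may. After either change, I need to see elastase drop while our known gene holds.

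When the arrays come back, I'll annotate the leading genes by tissue and distrust any block from an unrelated organ. I'll find our two known genes, whose ranks may indicate how far to read. I mustn't treat a modest ratio as absence, since a whole-animal reference masks genes that our cells share with other tissues.

I also need to budget for whole-mount in situ hybridization. More qPCR on the sorted RNA won't tell me which cells supplied a transcript.

With no elastase enrichment and no foreign organ dominating, I can work from the top down. Otherwise I'll spread my probes through at least the first 150 or so genes. Only those I see in the labelled cells of intact larvae will count towards the dozen. I'm booking the pilot sort now and holding the arrays.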